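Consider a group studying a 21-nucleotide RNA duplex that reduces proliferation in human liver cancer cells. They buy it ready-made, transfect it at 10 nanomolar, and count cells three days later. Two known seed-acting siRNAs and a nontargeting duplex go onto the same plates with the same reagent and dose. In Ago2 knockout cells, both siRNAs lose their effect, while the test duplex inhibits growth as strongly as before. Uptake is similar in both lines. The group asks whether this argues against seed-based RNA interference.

Start by checking that the positive controls reached the cells the same way as the RNA under test. Here they did. All are synthetic duplexes, transfected at one dose and assayed on one schedule, so the standard interpretation applies.

When would we worry? Suppose the test RNA were made from a vector. Removing Ago2 can wipe out a transfected siRNA's seed activity while leaving expressed shRNAs effective, possibly because sustained production supplies the other Argonautes. An unrescued transcript would then count against RNAi only if seed-acting hairpins, expressed comparably, were rescued. Labs disagree about this behavior, and you would check it by running those hairpins in your own line. But this group expresses nothing from a vector, and hairpins would only introduce a difference in delivery.

So analyze the plates as usual. First, confirm the knockout and make sure that cells given the nontargeting duplex grow well in both lines. We already know that uptake is comparable.

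Second, divide each cell count by the nontargeting count for the same genotype. This keeps any baseline growth difference from looking like rescue.

Third, examine the positive controls across independent transfections. Their ratios should sit below one in parental cells and return to about one in the knockout. Both controls lose their effect here, telling us that the knockout disables seed activity for duplexes delivered this way.

Fourth, examine the test duplex. Its effect is undiminished under the very conditions that stop known seed-acting RNAs.

The group can therefore report that growth inhibition does not require Ago2 and that the result argues against seed-based RNAi in these cells. They need no further Argonaute deletions to make that statement. Their next job is to find what does cause the inhibition, and innate immune sensing of the duplex is one sensible place to look.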